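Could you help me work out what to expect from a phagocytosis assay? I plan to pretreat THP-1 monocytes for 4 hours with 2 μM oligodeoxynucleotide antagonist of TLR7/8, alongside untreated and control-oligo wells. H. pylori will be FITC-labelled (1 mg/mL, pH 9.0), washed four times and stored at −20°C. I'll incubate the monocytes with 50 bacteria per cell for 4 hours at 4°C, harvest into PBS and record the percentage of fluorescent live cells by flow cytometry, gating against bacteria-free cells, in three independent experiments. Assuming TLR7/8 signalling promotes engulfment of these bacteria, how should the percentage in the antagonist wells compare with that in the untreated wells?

The step that matters most is the incubation at 4°C. Engulfment needs actin remodelling and membrane movement, both of which essentially stop in the cold, and four hours won't compensate. Bacteria can still attach, which is why 4°C is the usual binding-only control for phagocytosis. TLR7 and TLR8 also sense RNA inside endosomal compartments, so bacteria held outside give the antagonist little signalling to block.

That makes surface fluorescence decisive. At 50 bacteria per cell, a substantial fraction of monocytes could carry adherent H. pylori, and harvesting into PBS won't reliably remove them. A live-cell gate and a bacteria-free threshold cannot distinguish attached from internalised FITC. Here, attachment would account for nearly all the positive cells. Alkaline labelling and freezing may alter bacterial adhesins and so change the overall level, but that would apply equally to every well.

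The oligonucleotide could also affect binding, particularly if it has a phosphorothioate backbone, which sticks to scavenger receptors and other surface proteins. I would expect any such shift to be modest, and your control oligo should share it if the chemistry matches. A specific difference would require the pretreatment to change surface receptor levels by blocking basal TLR7/8 activity, which is probably low in unstimulated cells.

As written, expect about the same percentage in antagonist, control-oligo and untreated wells, even if TLR7/8 really does promote engulfment. To test your hypothesis, incubate at 37°C with the antagonist still present, sampling at perhaps 30 minutes, 1, 2 and 4 hours, and keep a parallel 4°C set as the binding control. Quench external FITC with trypan blue, or counterstain external bacteria with an antibody without permeabilising. Record intensity too, since the percentage may saturate, bearing in mind that FITC dims in acidic phagosomes. Under those conditions, your hypothesis predicts lower uptake with the antagonist than in either control.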